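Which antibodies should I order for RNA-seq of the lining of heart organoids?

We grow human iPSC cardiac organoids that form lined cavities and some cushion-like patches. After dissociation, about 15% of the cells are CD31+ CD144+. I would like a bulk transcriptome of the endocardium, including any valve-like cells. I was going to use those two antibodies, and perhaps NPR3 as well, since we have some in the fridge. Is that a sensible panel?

Accepted answer: Leave the NPR3 in the fridge and order LEPR and CLDN5. NPR3 marks chamber endocardium but is missing from valve endothelium, so you would lose cells you want. CD31 and CD144 alone admit vascular cells, whose RNA would blend into your profile. LEPR is enriched across endocardium, valves included, while CLDN5 picks out vessels.

Both antibodies must bind the outside of living cells. Many CLDN5 clones recognise the intracellular tail, so prove yours on unfixed vascular cells put through your organoid digestion.

Within live, single CD144+ events, draw quadrants using fluorescence-minus-one tubes. Send LEPR+ CLDN5− cells to one tube and CLDN5+ cells to another for comparison. Before paying for libraries, run qPCR. You want CDH5 in both, LEPR and ADGRG6 higher in the first, and CLDN5 and PDGFB higher in the second.

The markers come from fetal heart expression data, and experience with the sort is slim, so try a spare organoid batch first. Call the product endocardial-enriched, since it is still immature and pools chamber with valve cells.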